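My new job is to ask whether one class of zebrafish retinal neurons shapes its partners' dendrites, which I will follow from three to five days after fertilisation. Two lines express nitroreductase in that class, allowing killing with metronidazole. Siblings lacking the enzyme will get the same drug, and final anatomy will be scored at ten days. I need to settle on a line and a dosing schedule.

Drug toxicity comes to mind first, but the treated siblings control for that.

More troublesome is that I need an absence during a short interval, while my final inspection comes much later. Interventions spread through populations over time, and the members not yet affected can keep things running. An activation reporter in injured mouse hearts has a comparable gap: it misses most activated fibroblasts early, probably through lag, yet looks excellent later.

If my dying neurons keep their processes through day five, their partners may grow normally, and an empty layer at day ten would persuade me that they never mattered.

Hid ablation in fly pupae can take days, leaving half the membrane signal over 50 hours after driver onset, even when adult loss reaches 95%. Drivers with matching end points can differ widely along the way. Fish may clear cells faster, so I must check. I'll label the target membranes, pilot both lines with earlier and later dosing, and measure what remains on days three, four and five against same-age controls. I'll adopt the combination leaving least on those days without disrupting retinal layering.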